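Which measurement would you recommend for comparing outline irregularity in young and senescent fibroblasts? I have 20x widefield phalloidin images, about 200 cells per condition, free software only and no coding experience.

I'd use solidity, measured in Fiji. It is the cell's area divided by the area of its convex hull, so indentations and protrusions lower it from a maximum of 1. It is independent of size, which matters because senescent cells are much larger.

1. Hide the condition names, and check the scale under Image > Properties.
2. Under Analyze > Set Measurements, tick Area, Shape descriptors and Display label.
3. Apply a Gaussian blur of about 1 pixel, then threshold, trying Triangle or Huang. Choose one method for both conditions, checking that it captures the faint edges of senescent cells, and use Fill Holes.
4. Run Analyze Particles with a minimum around 200 µm², excluding edge cells and adding outlines to the ROI Manager. Reject merged cells.
5. Plot all cells, but run statistics on the medians from independent cultures, ideally at least three.

Report area and aspect ratio alongside solidity. Circularity is more sensitive to fine ruffling, but it also falls with elongation, so a smooth, spindle-shaped young cell can score as irregular.

If many cells touch, Cellpose's free graphical interface lets you segment them and correct outlines by hand. Whichever you use, count the cells lost at image borders, since excluding them preferentially removes the largest senescent ones.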